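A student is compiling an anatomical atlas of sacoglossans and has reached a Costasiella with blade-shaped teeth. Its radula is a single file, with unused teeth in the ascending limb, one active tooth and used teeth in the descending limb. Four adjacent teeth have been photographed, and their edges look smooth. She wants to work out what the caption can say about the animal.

Teeth form successively, and their edges need not match. Suppose just one of N teeth is denticulate, with every position equally likely. Inspecting k teeth misses it with probability 1 − k/N, or three quarters for four of sixteen. Choosing young teeth offers no guarantee, since an Elysia radula can have denticulate old teeth and a smooth active one. How widely this occurs is unknown.

Therefore, bring k towards N. Examine both limbs by scanning electron microscopy, scoring every fully formed tooth by position as denticulate, smooth or unscorable. Caption any mixture as variation that limits diagnostic use.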